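To find which residues a bacterial signalling enzyme needs, we mutate them and watch a reporter in cells. But a badly impaired enzyme can still drive the full reporter response, so an important residue gets called dispensable.

Or we inject insects with a bacterium lacking one gene. At a fully lethal dose, a mildly weakened strain kills like its parent, probably because it still overwhelms their defences. In both, a fraction of the activity buys the whole outcome.

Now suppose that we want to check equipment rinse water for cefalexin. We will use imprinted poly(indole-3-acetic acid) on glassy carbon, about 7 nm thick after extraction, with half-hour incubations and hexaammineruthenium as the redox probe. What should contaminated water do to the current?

Ask how much electrode access that current needs. If a little suffices, taking some away achieves almost nothing. Access is our enzyme activity, bound drug our mutation, and current our reporter. Expect little change, and dirty equipment declared clean.

You see, this film blocks hexaammineruthenium and ferrocenedimethanol before extraction, but barely afterwards, probably because they transfer electrons over longer distances or escape repulsion by its carboxylates. You need a probe that still struggles, and here that is ferricyanide. Use 10 mM in pH 7.4 phosphate, confirm that the extracted peak stays clearly below bare, and compare its fractional drop with a non-imprinted film's.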